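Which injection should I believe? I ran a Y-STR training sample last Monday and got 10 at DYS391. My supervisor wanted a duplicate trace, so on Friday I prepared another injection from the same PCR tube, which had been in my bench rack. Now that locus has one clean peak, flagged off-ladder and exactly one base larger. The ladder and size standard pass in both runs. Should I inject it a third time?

Believe Monday's. The likely cause is residual Taq adding another untemplated base after the usual A, until the longer product replaced your allele. A third injection would repeat the error, because reheating cannot remove that base. Reamplify for your duplicate. In future, stop the enzyme right after cycling with EDTA to about 3 mM, three volumes of formamide, or freezing at −20°C. The fridge only slows the reaction, and extra Taq or final extension makes it worse. Not every kit does this, so confirm by storing stopped and unstopped portions and comparing both with a fresh run.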